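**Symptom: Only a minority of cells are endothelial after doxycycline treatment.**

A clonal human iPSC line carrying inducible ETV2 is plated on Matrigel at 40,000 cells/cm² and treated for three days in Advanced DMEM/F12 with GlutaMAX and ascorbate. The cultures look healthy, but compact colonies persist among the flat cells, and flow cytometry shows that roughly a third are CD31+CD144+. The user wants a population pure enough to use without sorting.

**Remedy:** Change the base medium before suspecting transgene silencing. Media suited to differentiation through mesoderm can support direct ETV2 conversion poorly, and Advanced DMEM/F12 contains insulin, which lowers purity.

Seed 100,000–300,000 cells/cm² in mTeSR with ROCK inhibitor. The next day, switch the nearly confluent layer to plain DMEM/F12 containing only 1 µg/mL doxycycline for three days. Purity should exceed 90%. Accept the cell loss and expand afterward.

Evidence comes from few lines and other labs report mixed results, so confirm the improvement by flow cytometry alongside your old medium.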